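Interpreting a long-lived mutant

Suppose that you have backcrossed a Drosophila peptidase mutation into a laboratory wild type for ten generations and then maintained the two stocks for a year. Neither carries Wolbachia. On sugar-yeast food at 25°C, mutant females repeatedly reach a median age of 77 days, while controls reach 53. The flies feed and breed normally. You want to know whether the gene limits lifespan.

The control's 53-day median is the number to examine. Healthy wild types can reach 70–90 days, depending on diet, sex, and background, so this mutant may merely be normal.

Nora virus is common in fly stocks, spreads through feces, and often causes no visible illness. Backcrossing, excluding Wolbachia, and repeating cohorts do not control for it. A control that loses a fraction f of its life gives an unaffected mutant an apparent gain of f/(1−f), plausibly 30–60%. Even shared infection may not cancel, because its cost appears to depend on genotype. Allow at least two generations to prepare the stocks.

1. Screen every stock by RT-qPCR for Nora virus, and ideally Drosophila A, C, and sigma viruses. Use flies at least three weeks old, since titres are often low earlier. Include a positive control and a host reference gene.
2. If any stock is positive, soak embryos from all lines in 3% bleach for three minutes. Rinse twice in distilled water for one minute each. Agents inside the egg, including sigma, will survive.
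3. Restore bacteria through fresh food or cultured commensals. Feces or used food from untested flies, including controls, can reinfect everything.
4. Retest descendants before collecting experimental flies. Handle clean lines separately and test aged flies from every cohort, because routine flipping appears to spread infection.
5. Repeat the assay with a second wild-type strain alongside. Watch for abdominal bloating before death, a nonspecific warning.
6. Compare medians from at least three independent cohorts by ANOVA with multiple-comparison correction. Treating individual flies as replicates can confuse vials with genotypes.

If the control catches up, the original result does not show that the gene limits lifespan. If the gap persists, seek genetic rescue or an independent allele. Evidence for the size of Nora's effect is limited and correlational, and it may be milder in your flies. Bleach also removes other microbes, so recovery alone does not identify the agent.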